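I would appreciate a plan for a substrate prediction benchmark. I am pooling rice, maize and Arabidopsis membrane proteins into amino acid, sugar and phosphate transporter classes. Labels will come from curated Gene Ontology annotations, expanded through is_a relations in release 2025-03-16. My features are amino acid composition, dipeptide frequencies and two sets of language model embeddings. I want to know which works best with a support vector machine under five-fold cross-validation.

Settle what the labels mean before comparing features. An is_a relation can itself be wrong, turning a sound annotation into a false training label that no evidence filter catches. Your release makes glutamate-gated ion channels (GO:0004970) a kind of amino acid transporter (GO:0015171). Plant glutamate receptor-like proteins can enter by this route, although they conduct ions such as calcium.

1. For each of your three roots, print the root and its is_a descendants with definitions and directly annotated proteins.
2. Review all terms that bring in a protein. Accept a term only if it implies that the class substrate passes through the membrane. Walk back from questionable terms to the root to identify the mistaken relation. This review matters most.
3. Remove each misplaced term and its whole subtree from that class's term set. For amino acids, remove the GO:0004970 subtree. Leave a class alone if all its contributing terms fit.
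4. Assign labels from direct annotations to the retained terms, since propagated tables may already contain the mistake. Independent, valid transport evidence is enough to keep a protein.
5. Count class members by family, domain and additional function. Examine odd groups, and verify that the receptor-like channels have gone while the amino acid permeases remain.
6. Standardize each of your four feature sets, retain principal components accounting for 95% of the variance, and apply an Isolation Forest. Inspect proteins flagged in two or more. A flag can mark a legitimate but unusual transporter, and several related channels may shield one another from detection.
7. Run the benchmark. If you discard proteins purely as statistical outliers, detect and remove them within training folds only. Removing them beforehand can flatter the scores.

If only a few labels change, expect any shift in accuracy to be small, possibly below the variation between folds. The justification for the correction is biological.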